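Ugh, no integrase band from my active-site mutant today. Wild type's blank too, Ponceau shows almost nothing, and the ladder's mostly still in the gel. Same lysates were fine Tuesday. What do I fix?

Fix the transfer. With the ladder still in the gel and a nearly blank Ponceau, the protein never reached the membrane, so today's blot says nothing about your mutant, lysates or antibody.

I'd check these in order:

1. Little or no current flowed. The run may have stopped early, used the wrong program or had a poor lid connection. Check the leads and electrodes, and that you didn't set 100 mA when you meant 100 V. For a wet mini gel, use 100 V for 60 minutes with an ice pack, or 30 V overnight in the cold.
2. The buffer was wrong. Make fresh 25 mM Tris, 192 mM glycine and 20% methanol, without adjusting the pH. Too much methanol traps protein in the gel.
3. The sandwich was loose or dry. Soak the papers, replace flattened sponges and roll out bubbles. If you use PVDF, wet it in methanol first, then equilibrate it in buffer.

Keep the membrane on the positive side, although a reversed stack would normally have emptied the ladder out of the gel.

The quickest test is to watch the current for the first minute. At 100 V, a wet mini tank should draw roughly 200 to 400 mA. Near zero means a broken circuit, while a reading well outside that range suggests the buffer. If fresh buffer doesn't help, borrow another tank and power supply.

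If today's gel is still wet and unfixed, transfer it again now onto a fresh membrane. The bands may be a little diffuse, but you could still get your answer. Otherwise, rerun the same lysates at Tuesday's loading.

Before dismantling the next stack, lift one corner and check that the ladder has moved across, so you can close it and keep going if needed. Only commit antibody once Ponceau shows even lanes.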